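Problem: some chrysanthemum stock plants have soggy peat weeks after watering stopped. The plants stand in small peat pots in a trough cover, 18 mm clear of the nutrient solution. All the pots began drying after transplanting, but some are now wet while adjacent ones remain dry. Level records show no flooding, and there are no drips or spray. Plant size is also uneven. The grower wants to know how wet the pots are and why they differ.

Look at the roots beneath wet and dry pots before moving any of them. You are looking for a continuous wet bundle running from peat to solution. As few as three roots pressed together form channels that can feed a pot enough to hold it above 70% water by volume. This lets a pot dry at first and turn wet later. Pulling it out for inspection can make loose roots cling and spoil the evidence.

Checking only for leaks and flooding misses this route. Water climbs roughly 15/r millimetres in a wettable channel of radius r millimetres, so a 0.5 mm radius gives 30 mm, comfortably more than the clearance here.

Complete the diagnosis in this order.

1. Confirm the gap and note pot height. Suction in connected peat tends towards just 0.1 kPa per centimetre above the liquid, so small pots can nearly saturate.
2. Mark each position as bundled, rooted separately into the solution, or not yet reaching it. Plentiful roots do not guarantee a bundle.
3. Oven-dry peat from each category and calculate percent water as 100 × grams lost / pot volume in cubic centimetres. Expect about 70% or more with bundles and possibly under 30% without contact. Pots with separate roots must be measured.
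4. Report how common and how wet each category is, stating which had a capillary connection. A single trough average obscures the problem.
5. Part the bundles under several wet pots and keep them apart. If these dry while undisturbed pots stay wet, the roots were supplying the water.
6. Weigh plants by category. Poor aeration in wet peat may contribute to uneven size, but its effect has not been distinguished from compaction.
7. In the next planting, sample both just after transplanting and once plants are established.

Support for these moisture ranges is slim, so rely on local measurements and do not assume that the remaining dry pots will eventually wet up.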